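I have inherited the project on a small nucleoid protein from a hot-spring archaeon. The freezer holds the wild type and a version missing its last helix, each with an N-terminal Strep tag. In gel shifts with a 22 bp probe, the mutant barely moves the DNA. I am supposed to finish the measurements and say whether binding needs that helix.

I cannot assume the tag cancels. It might block a second contact that the wild type can spare but the mutant depends on. I will make both proteins untagged, or failing that move the tag to the other end, and repeat the titrations alongside the originals. I will use 20, 40 and 60 bp probes, since length can also reverse the answer. Then I will compare KD(mutant)/KD(wild type) across conditions, trusting untagged protein most. I will write "required" only if binding disappears throughout, and "contributes" if it just weakens.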